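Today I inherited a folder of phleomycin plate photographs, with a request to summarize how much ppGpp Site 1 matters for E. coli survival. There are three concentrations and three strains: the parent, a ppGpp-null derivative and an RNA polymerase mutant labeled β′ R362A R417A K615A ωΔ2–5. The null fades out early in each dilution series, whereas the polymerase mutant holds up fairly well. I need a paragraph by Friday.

These spots grow from cells that kept enough protection, including any supplied by a partly working site. This allele chiefly loses phosphate contacts and keeps most of the guanine pocket, so I cannot equate good survival with an unimportant site. It might still bind ppGpp.

I need β′ K615A I619A D622A Q623A, with ω intact, to remove base recognition. I will compare radiolabeled ppGpp binding to wild-type and both mutant elongation complexes, then replate, expecting the new strain to approach the null. Friday's paragraph will say that these photographs may greatly understate Site 1.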